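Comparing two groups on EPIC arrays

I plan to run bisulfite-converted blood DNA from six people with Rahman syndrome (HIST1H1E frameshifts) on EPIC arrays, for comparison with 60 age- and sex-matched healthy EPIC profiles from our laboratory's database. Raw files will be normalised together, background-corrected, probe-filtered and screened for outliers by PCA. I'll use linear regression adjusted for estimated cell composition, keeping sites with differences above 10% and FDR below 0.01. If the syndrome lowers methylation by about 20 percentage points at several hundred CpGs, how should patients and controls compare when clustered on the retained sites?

Bisulfite converts unmethylated cytosines while leaving methylated ones intact, and the array reports the methylated fraction at each CpG as a beta value between 0 and 1. Clustering groups people with similar values, so a consistent shift across hundreds of sites outweighs individual variation.

Your patients and database controls will come from different batches, which could add a shift of its own. To drive the result, though, it would have to rival the disease effect. On the same platform, after joint normalisation and probe filtering, batch differences are typically a few percentage points at most sites. That is well below your 10-point cutoff and the assumed 20-point loss. A few technical sites might get through, but hundreds of real ones would dominate.

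The six patients should therefore form their own cluster, clearly apart from the 60 controls, with a heatmap block of beta values about 0.2 lower. Because the sites were selected using these same people, diagnostic accuracy would be measured separately on new samples.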